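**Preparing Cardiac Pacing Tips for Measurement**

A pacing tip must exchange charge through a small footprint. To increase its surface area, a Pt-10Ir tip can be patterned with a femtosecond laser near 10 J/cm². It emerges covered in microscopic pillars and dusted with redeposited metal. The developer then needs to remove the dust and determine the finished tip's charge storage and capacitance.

The customary ethanol sonication removes useful texture along with the dust. One minute can detach 5–10 µm pieces, reducing both measurements while the tip still looks intact. Use a CO₂-snow jet instead, angled about 30° to the stage. It gives comparable stability and generally retains more performance, although fragments up to 2–4 µm still come away. Take electron micrographs of the same pillars before and after spraying, measure what disappears, and adopt the mildest setting that clears the dust. These sizes rest on limited evidence, so verify them on your own tips.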